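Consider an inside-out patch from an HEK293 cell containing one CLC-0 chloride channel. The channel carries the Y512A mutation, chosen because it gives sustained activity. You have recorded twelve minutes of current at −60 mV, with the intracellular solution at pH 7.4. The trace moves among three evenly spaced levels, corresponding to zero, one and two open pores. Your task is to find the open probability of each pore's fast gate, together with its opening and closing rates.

Most people begin by cutting out the obvious silent gaps and analyzing the rest. However, Y512A still closes its slow gate, which shuts both pores, roughly once a second under these conditions. Some of these closures last under 200 ms and blend into the tail of the roughly 10 ms fast closures. If the leftovers fill 10% of the analyzed time, a true open probability of 0.60 becomes 0.54, and the opening rate comes out about 20% low. The closing rate barely changes. Use a duration cutoff as follows.

1. Filter one copy of the record at about 5 Hz to reveal slow closures. Idealize another, filtered at about 100 Hz, into three levels.
2. Plot the number of zero-current events longer than t against t, with a logarithmic vertical axis. Fit the initial straight portion for its time constant, τ₀. A tail above the line indicates slow closures.
3. Remove every zero-current event longer than 5τ₀, about 50 ms here, including its whole duration and its entry and exit transitions. This is the essential step, and it sacrifices under 1% of true fast closures.
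4. Sum the remaining time Tᵢ at each level, and calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. Count transitions Nᵢⱼ from level i to j. The per-pore opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁). Correct for missed events if dwells approach the filter's dead time.
6. Confirm that occupancies match (1−Po)², 2Po(1−Po) and Po², and that τ₀ ≈ 1/(2α). If N₁₂/T₁ clearly exceeds α, suspect remaining contamination.
7. Repeat with cutoffs from 4τ₀ to 10τ₀, and report the sensitivity and the fraction of time excluded.

The cutoff is a convention, so reassess it whenever voltage, chloride, pH or temperature changes. It cannot catch slow closures as brief as fast ones. If the checks fail, fit a model with explicit inactivated states. For new experiments, C212S is a much cleaner background.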